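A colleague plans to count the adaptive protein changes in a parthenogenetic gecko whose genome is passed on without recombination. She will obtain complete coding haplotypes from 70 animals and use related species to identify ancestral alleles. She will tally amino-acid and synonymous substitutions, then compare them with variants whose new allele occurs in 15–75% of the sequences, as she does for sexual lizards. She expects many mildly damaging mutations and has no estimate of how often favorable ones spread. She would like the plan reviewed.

The absence of recombination stands out, because a favorable mutation will carry its neighbors with it. In simulated, fully linked 500-codon genes at constant population size, frequent sweeps fix mildly damaging mutations, and where those are plentiful the 15–75% McDonald–Kreitman estimate counts them as adaptive. Including all unfixed variants from 15% upward reduces that excess. If the gecko behaves similarly, her count will be inflated.

However, both windows tend to run low in those simulations when sweeps are infrequent and the purging of harmful mutations strongly removes linked variation. Widening can worsen that error, so she should check first.

1. Calculate kA − kS × R, with R = PA/(PS + 1), for both windows. Here k counts substitutions, P counts variants within the window, A means amino-acid and S means synonymous.
2. Bootstrap whole sequences for intervals. Agreement means the window matters little, although both estimates could be biased. Disagreement does not identify the better one and calls for the next steps.
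3. Calculate R for low (below 15%), medium (15–75%) and high (above 75%, unfixed) variants.
4. Multiply the number of variants found in exactly i sequences by i. Average over every i in each class, zeros included, to obtain WA and WS.
5. Calculate and bootstrap D1 = R(low) − R(medium), D2 = WA(medium) − WA(high), and D3 = 2WA(high) − WA(medium) − WS(high) × R(all variants).

These quantities follow the bias in simulations, but their reliability in wild animals is unsettled, so they only suggest a first attempt. Strongly negative D2 with small or negative D3 suggests two underestimates, and she should try asymptotic McDonald–Kreitman extrapolation. Otherwise, clearly positive D1 favors trying the wider window. Near-zero D1, negative D2 and large D3 suggest competing beneficial mutations and favor 15–75%.

She should report both estimates. If the signals conflict or her conclusion changes with the window, she should simulate the gecko population and adopt the window that best recovers the true count.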